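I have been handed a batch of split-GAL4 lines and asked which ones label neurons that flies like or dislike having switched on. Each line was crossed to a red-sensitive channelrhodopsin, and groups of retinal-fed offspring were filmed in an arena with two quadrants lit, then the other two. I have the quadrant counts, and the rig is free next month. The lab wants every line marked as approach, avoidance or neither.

My first instinct is to compute PI = (lit − dark) / total and test it against zero. But that assumes the flies would otherwise ignore the light. Empty split-GAL4 flies carrying the effector can be drawn to red light, and if ours are, a line scoring zero could be driving enough avoidance to cancel the attraction. Swapping quadrants only removes positional bias.

So I need both empty hemidrivers, ideally at matching insertion sites, crossed to our effector stock. Conventional empty GAL4 won't do, since it can be indifferent when the split control is attracted. Evidence for the attraction is limited, so I'll measure ours, interleaving controls with fresh experimental groups under identical rearing, retinal and lighting.

Each group gets one PI, averaged across both light patterns. I'll report ΔPI = mean line PI − mean control PI, correcting for the number of lines tested. Reliably negative means relative avoidance, and reliably positive means relative approach. "Neither" requires a confidence interval inside a margin I set beforehand. Until then, my counts only describe where flies stood.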